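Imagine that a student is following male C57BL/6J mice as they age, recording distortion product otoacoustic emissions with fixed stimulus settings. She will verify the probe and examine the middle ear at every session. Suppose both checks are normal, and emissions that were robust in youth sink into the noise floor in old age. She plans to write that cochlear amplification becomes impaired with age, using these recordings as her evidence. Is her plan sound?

Emissions mislead when stable amplitudes are read as surviving outer hair cells, as can happen in aging mice that hear well while losing cells from the apex. Her amplitudes, however, have collapsed, and her sentence concerns amplification. With the probe and middle ear checked, a large fall is good evidence that amplification is impaired. It would not establish that the cells had died, but she makes no such claim. She needs no cell counts for this conclusion, so she should go ahead and write it as planned.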